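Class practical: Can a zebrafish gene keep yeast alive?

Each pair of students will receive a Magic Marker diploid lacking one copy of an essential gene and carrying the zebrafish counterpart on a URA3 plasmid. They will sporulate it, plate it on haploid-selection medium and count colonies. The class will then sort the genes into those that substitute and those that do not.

Sorting by plates alone could misfile working genes. With certain constructs, about a third of rescues can escape detection, although laboratories differ. Check a few negatives by dissecting tetrads from ordinary heterozygotes, running empty-vector and native-gene controls through both methods. Grow the spores nonselectively for a week. Accept as rescued any colony, including a small or third survivor, that carries the deletion (resists G418) and needs the plasmid (fails on 5-FOA). Unless both methods agree and the native genes rescue, dissect all remaining negatives before completing the class table.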